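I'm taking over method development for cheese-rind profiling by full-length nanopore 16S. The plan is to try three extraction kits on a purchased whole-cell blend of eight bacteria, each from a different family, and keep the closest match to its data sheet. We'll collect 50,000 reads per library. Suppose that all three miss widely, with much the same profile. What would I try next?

Nanopore miscalls will get the blame, but they should rarely confuse organisms from different families.

All my evidence against the kits would come from one test material. When changing the method leaves an error in place, I should look at what I haven't changed, and that includes the reference.

I could otherwise waste weeks replacing good kits, or bend lysis to suit this blend and bias the rinds. I don't know that the blend is odd. Still, ATCC's 20-strain cells can read above 30% *Bacillus* by V4 sequencing, against 6% nominal, with methods that serve well elsewhere, and the cause remains open.

A mock can be the thing that's off, so my next purchase would be another maker's. I'd extract both twice with each kit, leaving lysis unchanged, and sequence matching DNA. If the DNA is skewed too, I'll examine primers and analysis. If every kit recovers the newcomer and repeats the same large error on the original, I'll document the original and remove it from the ranking.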